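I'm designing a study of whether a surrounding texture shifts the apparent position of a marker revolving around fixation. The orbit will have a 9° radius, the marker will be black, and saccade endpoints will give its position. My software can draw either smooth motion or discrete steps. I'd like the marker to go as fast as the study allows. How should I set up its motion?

What the study allows depends on the pointer as well as on the percept. An indirect measure can acquire a bias of its own under conditions that the observer finds easy, and a small real effect then sits on top of a large artefact.

Your pointer is the saccade, which falls short of revolving targets far below the roughly 2 revolutions per second that attention can follow. We don't know exactly why. Even at 1 rev/s, expect your endpoints to lie nearly 3° inside the orbit, which could be mistaken for an apparent shift. Stepping the marker won't cure this, and even very large jumps help only partly.

Use smooth motion, and cap it by gain, the fraction of the radius that the saccade covers. Accepting 0.85 gives about 20°/s, or 0.35 rev/s at 9°. Insisting on 0.90 gives about 9°/s, or 0.16 rev/s. Confirm your choice in a pilot with stationary, slower and faster markers, keeping all the short saccades. Because the loss appears to follow linear speed, halve the revolution rate if you ever double the radius.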